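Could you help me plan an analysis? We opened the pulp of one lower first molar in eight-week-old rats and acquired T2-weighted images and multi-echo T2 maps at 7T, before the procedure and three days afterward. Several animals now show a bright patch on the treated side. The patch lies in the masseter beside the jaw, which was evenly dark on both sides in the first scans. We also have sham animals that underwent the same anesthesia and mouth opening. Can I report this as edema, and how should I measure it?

Most people would read the new bright patch as edema and compare it with baseline and the opposite side, and that is the right approach here.

That reading fails inside the pulp horns of young rat molars, which are routinely bright even when sound. Your patch is in muscle, and your own baseline scans show that the same tissue started out evenly dark. There is no normal bright feature to mistake for disease, so proceed as usual.

1. Align each follow-up scan with its baseline, and confirm that the acquisition settings and coil placement were comparable. Hide the group labels from whoever draws the regions.

2. Outline the masseter on both sides using the same anatomical landmarks. Leave out bone, fat, glands and visible vessels, and confirm that the patch continues across adjacent slices.

3. Measure mean T2 in each outline. Use the maps for this, because weighted intensity also depends on distance from the coil.

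4. Calculate the change on each side as day-three T2 minus baseline T2. Subtract the untreated side's change from the treated side's change to obtain one value per rat.

5. Measure the patch with a threshold chosen in advance, such as baseline muscle mean plus two standard deviations. Multiply the number of connected voxels above it by voxel volume, and apply the same rule to the opposite side and the shams.

6. Compare treated and sham animals, using the rat as the unit and including those without a visible patch. This accounts for any effect of holding the mouth open.

7. Examine matched muscle sections if you want to claim inflammatory infiltration, since increased T2 alone does not identify cells.

A new, one-sided rise in T2 beyond that in shams can be reported as consistent with muscle edema.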